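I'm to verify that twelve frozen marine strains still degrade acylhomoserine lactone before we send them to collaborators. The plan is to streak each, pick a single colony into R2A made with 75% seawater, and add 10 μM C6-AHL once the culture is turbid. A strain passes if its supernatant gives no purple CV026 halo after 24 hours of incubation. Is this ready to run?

Poor recovery from the freezer won't confuse things, since only visibly grown cultures get tested.

But could anything fail this test? Passing requires only that a signal disappear, and if the supporting liquid can manage that alone, a quality check approves whatever it is given. I might ship an inactive strain with my assurance that it works.

Seawater R2A is such a liquid. Like seawater casamino acids medium, it can do away with the CV026 response to this dose when no cells are there. The reason isn't known, so I won't trust a pH adjustment.

The plan needs amending. After growth, I'll spin down 0.5 mL, wash the cells, and take them up in 0.5 mL of phosphate-buffered saline with 10 μM C6-AHL. They will shake at 30°C for 24 hours beside an identical tube without cells. No strain passes unless its final pH is below 7.5 and that companion tube gives a strong halo.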